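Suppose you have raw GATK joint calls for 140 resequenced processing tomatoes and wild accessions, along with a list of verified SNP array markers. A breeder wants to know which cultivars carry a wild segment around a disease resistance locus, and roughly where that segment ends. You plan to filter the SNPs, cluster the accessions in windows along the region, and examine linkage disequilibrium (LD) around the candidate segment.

**1. Why not train variant quality score recalibration (VQSR) on the marker list as supplied?**

A marker verified on an array can still be poorly called in your reads. Around one in ten can fail hard filters, and training on the whole list passes about a quarter more SNPs than the recipe below.

In domesticated and wild tomato, in one chromosome region at least, cleaned markers with a slightly raised prior give better agreement with a high-coverage, hard-filtered benchmark. Among SNPs on which the methods disagree, clusters and LD decay follow that benchmark more closely than with uncleaned training or plain hard filtering. Your segment assignments rest on these kinds of signal, although most SNPs pass all three methods.

**2. How should you produce the SNP set?**

Locate the markers in your own raw joint calls, and remove any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Give VQSR the survivors as both training and truth data, with a 95% prior, or about 13 on the Phred scale. Use the annotations DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff. Apply the model to the raw callset at the 99.9% sensitivity tranche. Expect somewhat more SNPs than hard filtering alone would leave.

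**3. How do you guard against discarding the wild alleles you are looking for?**

Cleaning might favour easily mapped sites at the expense of real variants in divergent plants. Rerun with uncleaned markers, holding the prior and tranche fixed. Compare SNPs that pass only in that run with shared SNPs of similar allele frequency and missingness, using LD or replicate concordance. If the extras are plentiful and look just as good, validate a few, particularly from the wild donors, and include the extras if confirmed. If they are scarce or noisier, draw the breeder's segment boundaries from the cleaned run.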